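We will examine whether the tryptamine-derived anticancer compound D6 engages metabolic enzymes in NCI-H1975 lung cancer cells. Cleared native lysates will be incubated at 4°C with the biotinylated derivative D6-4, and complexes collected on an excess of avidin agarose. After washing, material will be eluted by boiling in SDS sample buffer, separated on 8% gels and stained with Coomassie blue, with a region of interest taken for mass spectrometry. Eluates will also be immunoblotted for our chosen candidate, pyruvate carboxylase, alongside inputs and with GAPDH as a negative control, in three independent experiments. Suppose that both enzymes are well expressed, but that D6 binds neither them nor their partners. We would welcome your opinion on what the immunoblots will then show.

Pyruvate carboxylase is a biotin-dependent enzyme, with biotin covalently attached to a lysine in each subunit. Avidin will therefore capture it directly from the lysate, whether or not D6 binds it.

Ordinary sticking to agarose or a linker can often be reduced by washing, but this interaction is far too tight for that. Because the avidin is in excess, D6-4 will not occupy enough sites to exclude the enzyme, and boiling in SDS will release it into the eluate.

The immunoblots should thus show a clear pyruvate carboxylase band at about 130 kDa in both inputs and eluates, while GAPDH appears in the inputs and is absent or faint in the eluates. That pattern would recur in all three experiments and look like selective target engagement. GAPDH cannot expose the error because it carries no biotin. Mass spectrometry of that gel region would identify the same enzyme without showing why it was captured.

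Add avidin beads without probe, and a D6-4 pull-down competed with excess unlabelled D6. Under your supposition, the band will be about equally strong in all of them. Since this background could also hide real binding, test the candidate without avidin, for example using D6 coupled covalently to beads with free-drug competition, or a direct binding assay with purified enzyme. As designed, the pull-down cannot establish pyruvate carboxylase as a D6 target.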